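Hours after bright light, streptomycin-treated leaves still hold extra zeaxanthin, a protective pigment. The antibiotic targets protein synthesis in chloroplasts, and the pigment-removing enzyme is made outside them, but possibly slows when repair is blocked. Pigment must therefore be measured separately. In general, a blocker's known target does not mark the limit of its effects.

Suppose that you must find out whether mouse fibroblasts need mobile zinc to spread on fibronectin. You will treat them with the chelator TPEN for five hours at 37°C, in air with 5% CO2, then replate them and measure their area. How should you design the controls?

One reagent is being asked to identify one requirement, so any neighbouring process that it impairs will be folded into the answer.

| Part | Leaf | Fibroblast |
|---|---|---|
| Blocker | Streptomycin | TPEN |
| Intended target | Chloroplast translation | Zinc |
| Also affected | Pigment removal | Copper |

If copper supports spreading, zinc will look more important than it is. Unlike the apparently indirect leaf effect, this one is direct: oxygen converts TPEN-bound Cu(I) to Cu(II), drawing copper off even tight ligands. Preloading with zinc shuts down both captures, so rescue identifies neither metal.

- Run vehicle, TPEN, PSP-2 (permeant and Cu(I)-selective) and PSP-2 with equimolar Cu(I).
- Pilot 10 µM for five hours, checking viability and metal content.
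- If only TPEN works despite copper depletion by PSP-2, zinc is more plausible, though manganese and iron remain possible.
- If PSP-2 also works, and loading abolishes its effect, copper is implicated.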